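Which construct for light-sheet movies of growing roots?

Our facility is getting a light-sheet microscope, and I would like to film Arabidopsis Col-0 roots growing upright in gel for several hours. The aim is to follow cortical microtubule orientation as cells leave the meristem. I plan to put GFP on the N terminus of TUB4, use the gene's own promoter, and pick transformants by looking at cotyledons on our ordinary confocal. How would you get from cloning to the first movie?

Best answer: A quick cotyledon screen would pass lines that cannot give you your movie. Native-promoter GFP-TUB4 with the wild-type coding sequence marks cortical microtubules in shoots, but in roots it remains in the cytosol. Light-sheet optics cannot recover filaments that the fusion hasn't entered, and independent transformants behave alike.

Change Thr166 to alanine in the full-length TUB4 cDNA. This T166A version labels root microtubules strongly. Clone it into pGWB6 for the N-terminal GFP, swapping the vector's 35S promoter for the 1535 bp upstream of the TUB4 start codon. The swap matters, since 35S-driven GFP-TUB4 can reduce seedling growth and survival.

Then screen roots on your confocal, with the wild-type fusion beside them for comparison. You should see bright filaments, possibly over some background. The plants should look normal, but compare root elongation and twisting with untransformed Col-0 in your gel mount, and confirm any dynamic rates with an independent marker.

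Build the T166A construct, and book the light sheet for lines with clear arrays in cells leaving the meristem.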